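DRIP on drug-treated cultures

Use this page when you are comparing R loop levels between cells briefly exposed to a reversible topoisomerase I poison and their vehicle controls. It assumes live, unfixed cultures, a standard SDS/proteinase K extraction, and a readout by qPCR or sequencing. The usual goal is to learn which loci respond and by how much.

1. **Wash the drug away and wait 15 minutes before adding SDS.** Use a PBS rinse followed by drug-free medium at 37°C. Trapped Top1 can then seal its cuts. Denaturing it sooner leaves nicks that likely destabilize adjacent R loops, so a real rise can look flat.
2. Time every sample equally, and record both exposure and recovery, because hybrids may change during the wait. Equally fast lysis is no substitute, since the nicks occur mostly in treated cells.
3. Remove the medium and scrape in lysis buffer at room temperature. Most cuts should now be closed.
4. Include a hybrid spike-in before the pulldown to correct for its efficiency. Like the RNase H control, it says nothing about earlier losses.
5. For each new line, run zero and 15 minutes side by side at strongly transcribed genes, because existing evidence covers few loci and cell types. Recovery should increase the apparent induction.
6. Omit the wait for direct fixation or peak cleavage complex measurements, which need the state at the end of exposure.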